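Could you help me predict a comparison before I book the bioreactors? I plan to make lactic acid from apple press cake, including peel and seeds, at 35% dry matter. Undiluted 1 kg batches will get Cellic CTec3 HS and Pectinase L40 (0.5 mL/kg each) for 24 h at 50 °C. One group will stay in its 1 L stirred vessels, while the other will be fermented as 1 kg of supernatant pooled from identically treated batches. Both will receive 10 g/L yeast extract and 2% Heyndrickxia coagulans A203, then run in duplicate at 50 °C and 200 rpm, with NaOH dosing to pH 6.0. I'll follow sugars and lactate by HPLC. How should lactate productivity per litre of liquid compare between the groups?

Both groups start with the same dissolved sugars, acids and phenolics, so I first ask what else removing the solids changes. Peel and seeds could keep releasing inhibitors, but after 24 h at 50 °C much of what extracts readily will be in both liquids. I doubt that separates them much.

The dosing doesn't quite cancel. A kilogram of slurry holds less liquid than a kilogram of supernatant, so equal additions give it perhaps a quarter more yeast extract and inoculum per litre of liquid. Together with continued hydrolysis, that modestly favours the slurry, provided it mixes.

That proviso worries me most. Press cake at 35% dry matter is a damp solid whose fibre holds several times its weight in water. Pectinase will soften it, but the cellulase dose is only about 1.4 mL per kg of dry matter, and skins and seeds resist digestion. I would roughly estimate 15 to 20% insoluble solids remaining, enough for a paste that moves mainly around the impeller at 200 rpm. Oxygen transfer is unimportant here, but distributing base is essential. The cake starts acidic, lactate production adds more acid, and H. coagulans slows markedly below about pH 5. The probe could read 6.0 while stagnant regions acidify and NaOH pools elsewhere. Identical controller settings therefore wouldn't give identical conditions.

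I expect higher productivity per litre of liquid in the supernatant, with slower, more erratic fermentation in the slurry, although final titres may be closer than the rates. The size of the gap depends on how far the cake liquefies. Before booking, I would hydrolyse one batch, measure the recoverable supernatant, and check whether base spreads promptly to the wall and bottom. If it does, the rates should be similar. Otherwise, I would dilute both groups equally or improve liquefaction and agitation, then dose and calculate by liquid volume, correcting for added NaOH.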